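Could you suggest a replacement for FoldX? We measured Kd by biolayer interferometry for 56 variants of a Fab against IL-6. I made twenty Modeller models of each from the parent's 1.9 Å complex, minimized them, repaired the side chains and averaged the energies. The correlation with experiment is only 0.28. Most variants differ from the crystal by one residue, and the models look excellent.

Rebuild before replacing it. Your 0.28 grades Modeller and FoldX together, even with that template. Repair leaves the backbone alone, and averaging preserves any error the models share.

Make twenty Rosetta models per variant, parent included, with the same template and minimization. Repair, score and average as before, then correlate both sets with ΔG = RT ln Kd. Bootstrap the difference over variants, and confirm the better builder–score pair on held-out variants. Changing builders can as much as double a correlation, but the evidence is narrow, so let your own comparison decide.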